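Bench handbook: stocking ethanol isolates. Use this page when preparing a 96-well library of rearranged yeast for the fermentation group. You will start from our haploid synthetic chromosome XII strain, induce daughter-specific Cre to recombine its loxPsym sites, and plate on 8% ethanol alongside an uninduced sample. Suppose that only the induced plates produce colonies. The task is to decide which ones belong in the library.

1. Label survivors as candidates. Under these conditions, this strain gives many colonies without detectable rearrangement, and only around one in four shows a PCR change.
2. Retest about 20 random colonies on ethanol beside the parent. Lost tolerance means that selection needs tightening.
3. Compare their PCR products across loxPsym sites with the parent's. Sequence several negatives, because PCR misses some events, and improve the panel if those prove rearranged.
4. If they are clean, genotype every candidate or repeat with simultaneous selection for ethanol tolerance and a Cre-inverted cassette that activates LEU2 in a leucine-requiring host. In our background, this leaves few colonies, most or all rearranged.
5. Genotype everything you stock, since the cassette records only Cre activity. Credit a change with tolerance only after backcross mapping and reconstruction in the parent.

A new member asks, "Do we actually know why the unchanged ones come up?"

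They could be mother cells or Cre mutants that escaped recombination, but that is conjecture, and their dependence on induction is unexplained. Fill the wells with confirmed clones either way.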